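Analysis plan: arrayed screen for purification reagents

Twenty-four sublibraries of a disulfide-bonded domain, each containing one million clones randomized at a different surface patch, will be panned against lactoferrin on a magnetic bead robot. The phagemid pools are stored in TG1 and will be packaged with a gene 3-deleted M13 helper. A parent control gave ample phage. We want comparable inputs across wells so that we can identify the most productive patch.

Adding helper phage to each TG1 pool could leave some inputs orders of magnitude below the control, making poor production look like a poor binding surface. We will therefore titer a small superinfection of every pool, and retain that procedure only if all yield well.

Otherwise, all pools will be packaged in F-negative cells. We will purify each pool's DNA from helper-free TG1 and electroporate it into DH5alpha that already holds the helper plasmid. Retention is 1 − exp(−T/N) for T transformants and N equally represented clones, so three million transformants per pool should preserve about 95%. Recovered cells will grow overnight at 32°C in non-baffled flasks, under selection for both plasmids.

Supernatants will be titered on TG1. Each well will receive 1,000 copies per clone, using volume = 1,000 × N / titer. Eluted phagemids will be recovered in TG1, purified as DNA and electroporated again for subsequent rounds.

Removing pili may stop harmful variants from spreading among producers, but this is a hypothesis with narrow support. We will verify each pool's yield and sequence it before and after packaging.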